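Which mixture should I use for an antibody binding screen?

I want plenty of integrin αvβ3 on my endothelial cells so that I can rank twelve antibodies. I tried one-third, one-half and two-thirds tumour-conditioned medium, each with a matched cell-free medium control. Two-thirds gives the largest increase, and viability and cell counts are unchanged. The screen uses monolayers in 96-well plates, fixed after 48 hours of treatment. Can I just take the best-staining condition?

Yes, use two-thirds. Strong conditioned medium causes trouble when self-assembled vessels in a gel have to stay open to flow. There, half or more warps the network even as the marker rises, so you would start near one-third and judge by perfusion. Your cells are monolayers that get fixed in their wells, with no lumens to keep connected. Target expression is therefore a sensible criterion, and you have already checked cell health and the base medium. Keep the matched control on each plate and go ahead with ranking your antibodies.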